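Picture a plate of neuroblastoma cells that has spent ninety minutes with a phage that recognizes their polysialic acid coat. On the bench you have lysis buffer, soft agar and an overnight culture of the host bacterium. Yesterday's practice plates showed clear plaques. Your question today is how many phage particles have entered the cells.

Phage stuck outside makes plaques too. You might reach for acid, but it can injure the cells before it clears their surface, and this capsid partly withstands proteases. So offer the phage something else to hold. Give the cells three five-minute baths in fresh medium with 1 mg/mL polysialic acid at 37 °C, then five PBS rinses. With its binding sites occupied, the phage washes off. Lyse one sample, leave its identically handled twin intact, and titer both. Uptake is lysed minus intact, provided the intact count is comparatively small.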